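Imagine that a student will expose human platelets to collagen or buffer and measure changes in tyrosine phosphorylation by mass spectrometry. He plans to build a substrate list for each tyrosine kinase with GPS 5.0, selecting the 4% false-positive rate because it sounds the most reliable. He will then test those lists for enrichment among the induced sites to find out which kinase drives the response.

Question 1. Why does his choice of setting fall short?

Answer. He needs lists that distinguish kinases. In GPS 5.0, moving from 15% to 4% removes human tyrosine kinases' unshared sites proportionally faster than their shared ones. The lists admit fewer false positives but resemble each other more, so he risks attributing a common signal to a single enzyme.

Question 2. How should he change the analysis?

Answer. He should perform the enrichment at both 15% and 4%, changing nothing else, and inspect which induced sites support each hit. He keeps both results because the looser lists, although more distinct, admit more false positives and have no established advantage in naming the responsible kinase.

Question 3. Suppose three kinases were enriched at 4% through nearly the same sites, and one of them edged ahead at 15%. What should he conclude?

Answer. The shared sites would support all three, and a lead at the looser setting would not exclude the other two. He should report three candidates for the collagen response and carry all three into follow-up experiments.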